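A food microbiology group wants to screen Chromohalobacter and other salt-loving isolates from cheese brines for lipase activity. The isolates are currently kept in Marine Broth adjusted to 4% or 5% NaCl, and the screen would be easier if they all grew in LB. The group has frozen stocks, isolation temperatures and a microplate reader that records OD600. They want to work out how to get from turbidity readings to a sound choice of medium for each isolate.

Test each isolate in LB at 8% NaCl, with 2% as the fallback, before considering supplements. The reason follows from what produces a growth curve.

During exponential growth, blank-corrected turbidity follows OD(t) = OD(0) × exp(μt). The rate μ depends jointly on the strain, base medium, salt and temperature. A flat curve at the old NaCl level therefore excludes only one combination. Blaming a missing nutrient assumes that the acceptable salt range stays fixed when the base changes. In Halomonas, the requirement often rises in LB, and 8% NaCl alone recovers most low-salt failures. The mechanism is unknown, and applying this to other genera is an extrapolation, so check it by including the matched level.

1. Since salt must vary alone, use 10 g tryptone and 5 g yeast extract per litre throughout. Bring total NaCl to 80 g, 20 g or the matched amount, counting premixed salt.
2. Since temperature also affects μ, use whichever of 28 °C and 37 °C is nearer the isolation temperature.
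3. Since dead or lagging cells also give flat curves, preculture in each test medium beside an original-medium control. Allow 14 days from frozen stock.
4. Since readings include background, blank each medium and salt level separately. Start replicates at OD600 0.05 and read to stationary phase, typically two to six days.
5. Taking logarithms gives ln OD(t) = ln OD(0) + μt, so obtain μ as the slope over at least two hours of exponential growth.
6. Since μ does not describe final density, choose using maximum OD600 as well. Measure every isolate, because relatives can differ.
7. Since carryover can support brief growth, confirm rescues by subculture in the same medium, and record medium and NaCl together.

Isolates failing at all three levels stay in their original medium. A nutrient requirement follows only if adding that nutrient restores growth.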